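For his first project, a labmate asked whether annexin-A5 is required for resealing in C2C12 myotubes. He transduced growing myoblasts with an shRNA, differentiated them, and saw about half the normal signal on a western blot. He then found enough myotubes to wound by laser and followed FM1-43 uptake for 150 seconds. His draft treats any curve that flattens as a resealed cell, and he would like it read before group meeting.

The weak step is equating a flat curve with recovery. A partly depleted myotube can plateau very high and still be lost later. High plateaus and slow climbs may make up about half of such recordings, and they belong in an undetermined category, with boundaries set from controls with and without calcium.

To answer his question, he should rerun the assay on coverslips with a coded grid. Each target gets a number on a photograph before injury, and a second photograph an hour afterward shows whether it is still there. He should then compare knockdown and scrambled cultures by the share of all wounded cells that have gone, excluding none for having disappeared.

His early transduction also deserves attention, because annexin loss can hinder fusion. If it does here, he should transduce about eight hours after differentiation begins. Immunofluorescence will measure depletion in the myotubes themselves, whereas his blot includes unfused cells.

Detachment has not tracked repair equally well in every lab. He should test it by following uninjured neighbors and staining the remaining cells for viability.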